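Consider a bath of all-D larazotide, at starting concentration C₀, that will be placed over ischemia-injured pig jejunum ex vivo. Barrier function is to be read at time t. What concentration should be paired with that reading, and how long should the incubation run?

Mirroring leaves achiral glycine unchanged, and this peptide still loses its glycine ends. Assuming first-order loss, C = C₀ × 2^(−t/h). The half-life h is slightly over an hour, only about twice the L form's, leaving roughly a tenth at four hours.

Because labs obtain different results, measure C over time and calculate h = −ln(2)/slope from ln(C) against t. Disappearance alone cannot prove cleavage, and the two forms give different main fragments, so also track products trimmed from each end. If these rise as C falls, choose t around h and test a range of C₀.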